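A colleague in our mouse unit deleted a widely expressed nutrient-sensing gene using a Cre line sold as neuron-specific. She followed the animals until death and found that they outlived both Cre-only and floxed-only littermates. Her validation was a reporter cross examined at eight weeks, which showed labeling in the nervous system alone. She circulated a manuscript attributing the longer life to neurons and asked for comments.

Measure deletion outside the nervous system in old mice before naming a tissue. A promoter that is specific in youth may broaden later. In C. elegans, for example, neuronal rab-3 transgenes can start expressing in the intestine around day 5 of adulthood. That does not show that this Cre line drifts, but an eight-week check cannot exclude it. Because recombination is permanent, even weak later activity could accumulate. Neither littermate control carries both components, so neither would reveal its consequences.

I recommended examining reporter mice in youth, middle age and old age, with age-matched Cre-negative animals to account for background signal. She should also assay the recombined target allele in sorted gut epithelium, liver cells and muscle cells, since reporters and targets can recombine differently and whole organs contain nerves.

If another tissue shows deletion, she should delete the gene there directly. Similar longevity would mean that tissue could explain the result, without ruling out neurons. No benefit despite confirmed deletion would support her interpretation. Until then, the manuscript should refer to cells that have expressed Cre.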